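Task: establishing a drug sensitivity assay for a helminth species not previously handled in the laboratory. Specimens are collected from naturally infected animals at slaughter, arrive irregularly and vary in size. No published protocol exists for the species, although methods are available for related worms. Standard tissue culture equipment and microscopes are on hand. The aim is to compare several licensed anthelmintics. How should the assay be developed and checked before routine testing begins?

Start with a simple visual motility assay adapted from the closest relative, and establish how long untreated worms stay healthy before testing any drugs. Control survival determines the usable assay window.

1. Standardise collection. Transport worms in warm saline or medium, wash them several times and discard damaged specimens. Record host, time since slaughter and any treatment history, and keep some in ethanol for species confirmation.

2. Compare two or three culture conditions. Begin with RPMI 1640 containing HEPES, penicillin and streptomycin, with and without 10% serum, at host body temperature in 5% CO2. Use one worm per 2 to 5 mL, more for large species, and change the medium daily. Aim for at least 80 to 90% remaining active at 72 hours.

3. Define the readout. Score movement from 0 to 3 after a standard stimulus, note surface damage and record short videos. Use heat-killed worms as a reference and check that two blinded observers agree. Report the results as motility inhibition, since motionless worms may stay alive for days and the most potent immobiliser need not be the best killer. If you need survival figures, add an independent test such as fluorescein diacetate and propidium iodide staining, first checking that it separates live from heat-killed worms of your species and stage.

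4. Check solvent tolerance, then keep DMSO constant, ideally at 0.5% or below.

5. Find the range. Test pure compounds at 0.01 to 100 µM in tenfold steps, reading at baseline and 4, 24, 48 and 72 hours. Watch for precipitation, and finish with a washout to see whether the effect is reversible. Failure to recover does not by itself prove death.

6. Run full curves with six to eight concentrations and six to ten worms each. Distribute sizes and hosts evenly across treatments, with solvent and reference drug controls in every batch.

7. Validate on at least three separate collections, treating collection as the replicate. Set acceptance limits beforehand, such as 80% of controls remaining active and a reference motility EC50 within threefold.

Potency in culture will not directly rank clinical efficacy. Benzimidazoles act slowly and can look inactive, and some drugs should also be tested as their active metabolites, such as albendazole sulfoxide. If adults survive poorly or supply is too erratic, egg hatch or larval development assays are good alternatives where the life cycle allows.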